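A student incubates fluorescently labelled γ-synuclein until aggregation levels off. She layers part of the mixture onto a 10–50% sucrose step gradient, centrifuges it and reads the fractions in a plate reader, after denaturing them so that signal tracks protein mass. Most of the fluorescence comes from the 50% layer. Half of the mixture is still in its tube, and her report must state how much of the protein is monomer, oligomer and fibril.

**1. Can she report the bottom signal as fibril?**

No. Dense oligomers can settle into that same layer, and the label reports both alike. However, these oligomers can stay suspended during a brief spin in plain buffer that brings fibrils down.

**2. What should she do with the remaining mixture?**

She should resuspend it without sonication, save an aliquot, and centrifuge the rest in sucrose-free reaction buffer at 100,000g for 30 minutes. Supernatant concentration divided by aliquot concentration gives s. The supernatant then goes straight onto the gradient (113,000g, 4 hours), with fresh monomer run alongside. If m is the volume-corrected share of recovered signal at the monomer position, the proportions are 1 − s fibril, s × m monomer and s × (1 − m) oligomer.

**3. Could she apply a standard correction instead?**

No. The evidence rests mainly on one variant, and her sample may contain few dense oligomers. She should measure them, using electron microscopy to confirm that her pellet is fibrillar and that any deep material from the supernatant is not.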